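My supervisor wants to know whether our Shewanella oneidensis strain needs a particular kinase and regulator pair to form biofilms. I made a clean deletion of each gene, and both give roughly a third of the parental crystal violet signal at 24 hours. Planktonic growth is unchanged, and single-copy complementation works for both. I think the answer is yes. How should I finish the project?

Build a mutant with both genes cleanly removed, and stain its biofilms alongside your existing strains. Let that result decide your answer. A kinase or regulator left alone may itself interfere with attachment, and successful complementation would look identical in that case.

Answer yes if the new mutant makes little biofilm and recovers when the pair is reintroduced. Answer no, for this assay, if it matches the parent with a confidence interval tight enough to exclude an important deficit. So far, you have shown only that each individual deletion weakens biofilm formation.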